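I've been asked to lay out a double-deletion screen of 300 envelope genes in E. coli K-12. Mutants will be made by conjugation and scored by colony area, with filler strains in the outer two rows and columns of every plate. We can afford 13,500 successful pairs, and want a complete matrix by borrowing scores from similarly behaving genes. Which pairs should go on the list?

Most people would ask about overgrown edge colonies, but the filler border keeps our mutants out of those positions.

What concerns me is that the same incomplete table has to supply both the values to borrow and the evidence about whom to borrow from. Likeness can be assessed only on tests that both subjects took. Assign tests by lottery, and halving the number per subject cuts the common ones to a quarter, probably making the matches unreliable.

My subjects are genes, and their tests are crosses. With 30% of the 44,850 pairs measured, a lottery gives two genes about 27 partners in common. An unrelated gene could look like a pathway mate and dilute a real interaction toward zero. Concentrating the crosses on one reference set would raise the overlap to nearly 50.

In yeast, a random panel crossed against every gene can outperform scattered measurements at 50% coverage or less. Even there I shouldn't count on it, since labs' findings are mixed, and bacteria may differ. I'll take a dense bacterial map, hide 70% repeatedly in each pattern, and run our own imputation on both.

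Provided that favors the panel, the list will be 47 randomly drawn genes against the other 253 and against one another, or 12,972 pairs. The remaining 528 will be random pairs among those 253, used solely to test predictions. Cross-validating within the panel alone could misrepresent the block I never measured.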